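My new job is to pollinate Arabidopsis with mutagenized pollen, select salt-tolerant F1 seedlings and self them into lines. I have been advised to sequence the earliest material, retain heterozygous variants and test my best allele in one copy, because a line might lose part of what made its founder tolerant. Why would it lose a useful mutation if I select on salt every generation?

Probably because it stops needing it. Two recessive mutations can give a phenotype as a double heterozygote. If one suffices when homozygous, selection fixes it, while a partner that kills homozygotes is purged. Lethality plus a bottleneck could do the same. Such pairs occur in C. elegans, with loss inferred from just one isolate, so in plants I will treat loss as an open possibility.

Early sampling covers either route. I will sequence a leaf from each founder, keep heterozygous calls, and accept a single gene only when its recreated allele protects heterozygous seedlings.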